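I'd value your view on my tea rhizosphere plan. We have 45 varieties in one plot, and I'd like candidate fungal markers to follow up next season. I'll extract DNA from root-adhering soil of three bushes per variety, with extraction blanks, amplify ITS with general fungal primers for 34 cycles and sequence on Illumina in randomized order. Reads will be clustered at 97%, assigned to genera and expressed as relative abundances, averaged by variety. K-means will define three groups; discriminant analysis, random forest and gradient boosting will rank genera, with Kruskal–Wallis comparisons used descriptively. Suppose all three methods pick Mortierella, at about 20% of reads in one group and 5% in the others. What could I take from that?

The groups come from the same abundance table that the three methods then examine, so their agreement mostly tells you which genus drives the clustering. That would matter if you were claiming independent validation, but you're making a shortlist and using the tests descriptively. A gap of 20% versus 5% is substantial, and Mortierella is a common soil fungus, so with clean blanks I'd believe it. Shared PCR conditions and randomized sequencing give little reason for a technical split between varieties.

I'd take Mortierella as a good candidate marker for that group in this plot. Keep the group assignments fixed and see whether the difference recurs in fresh bushes next season.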